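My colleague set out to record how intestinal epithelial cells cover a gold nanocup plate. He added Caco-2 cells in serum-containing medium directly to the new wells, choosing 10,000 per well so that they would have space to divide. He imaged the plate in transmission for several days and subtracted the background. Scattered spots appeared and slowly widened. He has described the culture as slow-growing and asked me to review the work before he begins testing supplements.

These images do not yet establish slow growth. Only cell material lying close to the gold registers, so a few loosely attached cells look faint even when healthy. Relying on serum for adhesion and seeding lightly both reduce that material.

The main repair is a thin polyethyleneimine (PEI) layer, whose positive charge draws cells down and promotes spreading. For Caco-2, it is a better first choice than naked gold, poly-L-lysine or collagen IV. He should give all sample and blank wells 50 µL of sterile 100 µg/mL PEI, allow two hours at 37°C, and rinse twice with sterile water to protect the cells.

After taking a fresh baseline in warm medium, he should seed 20,000 cells in 100 µL. That density should steady the signal, although it may not be optimal. He can expect a plateau near 72 hours and should confirm coverage by staining.

Reports from other groups are mixed, so he should retain some bare wells to measure the improvement. Those will also help reveal whether PEI hides supplement effects.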